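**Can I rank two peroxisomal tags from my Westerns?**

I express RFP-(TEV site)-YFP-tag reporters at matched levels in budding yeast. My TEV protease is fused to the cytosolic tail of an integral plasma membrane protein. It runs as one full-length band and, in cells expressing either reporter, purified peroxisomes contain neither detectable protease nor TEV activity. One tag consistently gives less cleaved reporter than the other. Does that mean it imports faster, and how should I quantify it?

Yes, the usual blot analysis suits your system.

These blots become misleading when soluble protease can bind the reporter and, probably, travel with it into the peroxisome. Cutting then continues after import, and you have to image the released RFP to learn which event came first. Your protease is anchored in the plasma membrane, sheds no detectable fragment, and is absent from peroxisomes even with substrate present. Import therefore ends the reporter's exposure, and you can proceed as follows.

1. Grow the strains together under the same conditions until reporter and protease levels are steady. Confirm that protease abundance matches, since the comparison assumes a common cutting rate.
2. Include a strain without protease to reveal unrelated breakdown. Add a *pex5Δ* version of each reporter strain to check that both substrates are cut equally well when neither is imported.
3. Lyse quickly under denaturing conditions, so that the protease cannot reach reporter released from broken organelles.
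4. Probe for an epitope shared by the intact reporter and one fragment, and keep the signal within the linear range. Subtract background and calculate c = cleaved/(cleaved + intact).
5. Apply c = k_cut/(k_cut + k_import), which rearranges to k_import/k_cut = (1 − c)/c. Divide this value for one tag by that for the other to estimate their relative import rate. This assumes that both processes are roughly first order and that the measured species are similarly stable.
6. Repeat with independent cultures and, if possible, a second protease level. Avoid levels that push c close to zero or one, where small band errors greatly change the answer.

The less cleaved reporter carries the faster tag. Before committing to it, try it on the protein you ultimately want to target, because the residues preceding the signal also influence import.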